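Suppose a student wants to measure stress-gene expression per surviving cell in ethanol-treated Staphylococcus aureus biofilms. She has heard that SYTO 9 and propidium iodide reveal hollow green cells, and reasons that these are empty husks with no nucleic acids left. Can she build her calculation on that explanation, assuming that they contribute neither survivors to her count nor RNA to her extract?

Hollow green cells can be plentiful after ethanol treatment, and widefield optics may not separate them from filled ones. They are probably damaged, and nucleic acid loss is the likely reason for their appearance. Some, however, may be alive and poorly stained inside. A dark center therefore cannot establish that a cell contributes no RNA.

Her denominator can be settled without settling the mechanism. As observations are inconsistent between laboratories, she should image her own untreated, treated and ethanol-killed films at high resolution and culture matched samples. Numerous rings in healthy material call for SYTO 9 titration. Rings that increase with declining colony numbers can be presumed damaged, and the correction to try is I/(I+R+H), where I denotes filled green cells, R red-centered cells and H rings. If half the green-only cells are damaged rings, including them would halve the apparent expression per intact cell.

She should use colony counts for survivor numbers and describe the RNA as coming from the whole treated population, without assuming that rings contribute none.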